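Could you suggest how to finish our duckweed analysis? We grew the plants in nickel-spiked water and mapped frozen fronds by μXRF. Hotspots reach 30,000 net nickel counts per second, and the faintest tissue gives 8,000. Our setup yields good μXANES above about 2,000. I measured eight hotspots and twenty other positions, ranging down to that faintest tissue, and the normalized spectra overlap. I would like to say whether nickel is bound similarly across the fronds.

Yes, you can say that it is. Such overlap is deceptive when dilute tissue is too weak to measure, so that the usable points outside hotspots are all enriched too. Your faintest tissue gives four times the signal you need, and you measured it, so no dilute pool has escaped you.

Proceed with the normal comparison. Average each group of spectra, fit both averages using the same nickel standards and energy calibration, and give the fractions with their uncertainties. Then report that speciation is indistinguishable across the mapped fronds.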